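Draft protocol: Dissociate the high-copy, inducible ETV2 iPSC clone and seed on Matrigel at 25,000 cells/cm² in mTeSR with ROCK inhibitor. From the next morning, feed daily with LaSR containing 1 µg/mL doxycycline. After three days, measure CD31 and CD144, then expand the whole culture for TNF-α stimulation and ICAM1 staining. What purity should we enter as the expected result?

Comments: This draft pairs a shortcut to a cell type with conditions meant for the longer developmental route. Sharing a destination doesn't mean sharing requirements, because the cells pass through different states on the way.

ETV2 is the shortcut here, and LaSR belongs to differentiation through mesoderm. Together they may give only about 30% double-positive cells, and sparse seeding is unlikely to help. Without sorting, your ICAM1 response could largely describe cells that aren't endothelial.

Changing the base medium can raise purity sharply. Unsupplemented DMEM/F12 can give over 90%, and over 95% at high density, while adding just insulin brings it down. There is no established mechanism, and the benefit hasn't been uniform across laboratories, so enter a figure only after checking it with this clone. I suggest these revisions:

1. Seed at 100,000, 200,000 and 300,000 cells/cm², aiming for near confluence the next day. Numbers fall in unsupplemented medium, so leave no room for growth.
2. Induce for three days in plain DMEM/F12 with only 1 µg/mL doxycycline. Include matching LaSR wells in the first run.
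3. On day 3, measure purity and yield per input cell. Look for even cobblestones, since colony-like clumps indicate incomplete conversion.
4. Recover numbers by replating the purest culture at 30,000 cells/cm² on collagen IV, in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.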